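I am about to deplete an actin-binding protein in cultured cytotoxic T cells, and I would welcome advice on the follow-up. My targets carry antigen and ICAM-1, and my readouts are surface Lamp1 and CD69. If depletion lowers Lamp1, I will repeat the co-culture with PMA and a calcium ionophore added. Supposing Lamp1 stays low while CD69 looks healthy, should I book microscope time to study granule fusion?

Hold off on booking. In cultured mouse cytotoxic T cells, PMA/A23187 drives CD69 strongly but Lamp1 only modestly. Robust degranulation against targets like yours still takes antigen and LFA-1, so poor contact could give your pattern.

Not every lab sees the same drug response, so compare drugs alone with drugs plus targets in your controls, with and without LFA-1 blockade. If drugs alone come close to maximal Lamp1, book the microscope. If targets add much more, my first try would be a two-colour conjugate count. Divide double-positive events by all T cell events, and follow up adhesion if depletion lowers that fraction.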